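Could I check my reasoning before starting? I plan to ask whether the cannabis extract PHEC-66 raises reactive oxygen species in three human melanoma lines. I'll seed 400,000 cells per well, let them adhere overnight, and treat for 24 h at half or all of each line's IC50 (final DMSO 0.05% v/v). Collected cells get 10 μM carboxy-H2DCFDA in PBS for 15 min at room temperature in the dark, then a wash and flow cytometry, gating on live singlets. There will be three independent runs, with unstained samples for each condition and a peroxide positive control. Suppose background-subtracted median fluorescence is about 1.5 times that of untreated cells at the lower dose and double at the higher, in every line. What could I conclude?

My first thought is the solvent, since the comparison is with untreated cells. DMSO at 0.05% is about 7 mM, roughly ten to twenty times below the levels at which cultured cells commonly show stress. It would have to raise fluorescence by 50% to explain even the smaller effect, and if it is the same at both doses, it cannot explain the further rise to double. I would put 0.05% DMSO in the reference wells, but I expect them to look untreated.

Next I wonder whether the probe could run short, leaving the sparser treated samples with more dye per cell. Assuming 0.5 mL of stain, there are 5 nmol available, while half a million cells occupy roughly 1 µL. Even if they concentrated the dye fiftyfold, they would take up only about a tenth of it. Halving the cell number would then change the supply by a few percent, against an effect of 50 to 100%. The peroxide control will show whether there is room for a higher signal.

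Could treated cells simply hold more dye? A doubling through size alone would need about a 26% increase in diameter, which should show in forward scatter. Cannabinoids can inhibit efflux pumps, but the extract is largely removed before staining, and export is slow at room temperature relative to a 15-minute load and prompt reading. Neither seems likely to produce this pattern in all three lines, and the unstained samples already account for autofluorescence.

I would conclude that 24 hours of PHEC-66 produces a dose-related increase in intracellular oxidant activity in the surviving cells of all three lines, which is reasonably reported as raised ROS. The 1.5-fold and twofold values describe probe oxidation, so they neither identify a species nor give its concentration. Whether ROS cause the loss of viability or accompany it is a separate question, which an earlier time point and antioxidant rescue would address.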